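When sensing small molecules with aptamer-coated quartz nanopipettes, it is natural to record at the polarity that passes more current. Yet with dopamine or serotonin DNA aptamers in openings about 10 nm wide in 1× PBS, the response appears on the low-current branch, at positive bias (pipette relative to bath). The high-current branch, at negative bias, shows no concentration trend, although that is less certain.

Target charge does not tell you the signal's direction. Dopamine and serotonin carry the same charge, but dopamine lowers its sensor's current at positive bias and strengthens rectification, while serotonin raises its sensor's current and weakens rectification. The dopamine response comes from sequence-specific recognition and holds in PBS, undiluted human serum and neurobasal medium. Expect a drop of roughly a tenth at saturation.

On binding, the dopamine aptamer layer contracts on a flat surface, while the serotonin aptamer elongates. One possible, unproven explanation of the currents is that contraction both concentrates the layer's charge and slows ions within it, with expansion doing the reverse. These effects would add on the low-current branch and tend to cancel on the high-current branch, though binding could instead change the tip's open area and charge in a way specific to each fold. Don't assume that expansion or contraction, measured by quartz crystal microbalance or simulated by molecular dynamics, predicts a new aptamer's signal direction.

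Use a pore about 10 nm wide for an aptamer layer about 5 nm thick, and start there with similar aptamers. At 20 nm, the dopamine response disappears. Recording full sweeps and calibrating the fractional current change at +0.5 V works. Find the working range empirically, and include very dilute standards, since the dopamine sensor responds at femtomolar to picomolar concentrations in PBS and saturates around 1 nM.

The polarity pattern isn't established for other aptamers, salt concentrations, pore shapes or surface charges, and a nonrectifying pore has no low-current branch to choose. For a new sensor, sweep from −0.5 to +0.5 V in repeated blanks and at a few target concentrations, alongside a scrambled-sequence control. Take the signal's direction from those sweeps, and compare its size with blank drift at each polarity.

Don't discard a sensor for a flat response at negative bias alone. Start by reading it on the low-current branch, near +0.5 V.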